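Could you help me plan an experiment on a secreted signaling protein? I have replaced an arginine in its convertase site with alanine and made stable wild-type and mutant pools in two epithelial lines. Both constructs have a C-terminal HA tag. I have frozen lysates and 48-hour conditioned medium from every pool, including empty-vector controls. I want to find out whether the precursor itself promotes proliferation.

Most people would confirm a precursor band in the lysates and start counting cells. That can miss mature protein in the medium, and one host may cut a mutant that another leaves intact. GDF15 R193A, for example, still yields mature-sized protein in Caco-2. A backup motif at 209–212 is a possible but unproven cause, and whether your protein behaves similarly needs checking.

1. Mark every pair of arginines separated by two residues, including those in the mature domain. Predict the HA-bearing fragments at 0.11 kDa per residue, adding tag and glycans.

2. Give priority to reducing blots of medium from all six pools. Include a line where the mutation is known to work, if you have one.

3. Calculate mature/(mature + precursor), comparing mutant against wild type separately for each host.

4. Where cleavage persists, try convertase and metalloproteinase inhibitors in separate wells. Mutate any suspected second site and verify secretion.

5. Interpret proliferation as a precursor effect only where mature protein is negligible. Otherwise, switch host or construct.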